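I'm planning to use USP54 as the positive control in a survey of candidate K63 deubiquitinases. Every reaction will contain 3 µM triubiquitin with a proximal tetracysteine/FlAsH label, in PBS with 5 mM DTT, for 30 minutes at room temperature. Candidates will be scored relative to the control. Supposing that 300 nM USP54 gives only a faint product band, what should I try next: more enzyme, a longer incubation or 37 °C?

All three would push the reaction harder without asking why it was slow. Your substrate carries something added purely to make it visible, and additions of that sort aren't always inert. When one holds an enzyme back, tuning the conditions until the signal looks healthy leaves the interference in place and removes your only sign of it.

Here the addition is FlAsH, which impairs USP54. It is a thiol-binding arsenical, and USP54 has a catalytic cysteine and three zinc sites, though the connection is only a guess. Your control would read low, so any candidate that tolerates the dye would look too good beside it. Other candidates might be impaired too, and be dismissed unfairly.

The next thing to try is unlabeled triubiquitin at the same 300 nM enzyme, alongside your labeled chains, with both read by Coomassie. Let the unlabeled reaction decide how much USP54 you use. Don't count on a desalting column to rescue the stock, since it's unclear whether free or attached dye does the harm.

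For the survey itself, replace the FlAsH substrate. Make chains whose proximal ubiquitin has its last glycine replaced by a short tail with one cysteine. React them with 1.1 equivalents of TAMRA–maleimide for an hour at room temperature in PBS with 1 mM TCEP, quench with 5 mM DTT, and clear the dye by dialysis and size exclusion. Check that they are cut as fast as unlabeled chains before optimizing anything else.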